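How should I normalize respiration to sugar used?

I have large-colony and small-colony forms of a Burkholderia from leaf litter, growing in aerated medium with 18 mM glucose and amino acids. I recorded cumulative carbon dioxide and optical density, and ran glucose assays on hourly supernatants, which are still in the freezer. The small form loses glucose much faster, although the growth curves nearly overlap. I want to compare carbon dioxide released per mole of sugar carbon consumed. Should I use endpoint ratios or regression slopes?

Fix the denominator before choosing either. Very different glucose loss with similar growth suggests that glucose is being converted to gluconate, which stays in the medium with all six carbons until the cells use it later. Your small form could appear to respire less per unit of sugar simply because it converts more. Finding no glucose dehydrogenase in the annotation would not rule this out.

Thaw the series and measure gluconate enzymatically, including in fresh medium, and check for 2-ketogluconate. Add both to glucose to obtain S in mM. Your denominator is 6 × [S(0) − S(t)] mmol/L. If, say, 3 mM glucose and 12 mM gluconate remained, it would be 18 mmol/L, whereas glucose alone gives 90 and makes your ratio five times too low.

Don't substitute a standard correction, because the fraction varies with colony form and time and is not widely characterized. Calculate ratios per flask over matching intervals in which S falls beyond replicate noise. Bear in mind that the amino acids contribute carbon dioxide too.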